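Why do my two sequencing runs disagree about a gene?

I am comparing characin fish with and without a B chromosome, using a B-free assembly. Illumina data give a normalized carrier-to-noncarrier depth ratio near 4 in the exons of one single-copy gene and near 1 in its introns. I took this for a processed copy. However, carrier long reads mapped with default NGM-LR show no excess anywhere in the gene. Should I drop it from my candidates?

Keep it, because neither result settles its structure. Provided noncarrier coverage is sound, your exon ratio R suggests about 2R − 2 = 6 extra copies.

A long read from a retrocopy lacks every intron, so aligning it requires several large gaps. Default NGM-LR may clip or reject it, erasing the excess. Collect the reads at this locus along with clipped and unmapped reads, and run them through a splice-aware aligner such as GMAP. Genomic reads that pass straight from one exon into the next support a retrocopy. Do this as a separate pass, since splice-aware alignment can leave most ordinary genomic reads unmapped.

Your Illumina pattern does not prove a processed copy either. Full duplicates with conserved exons and divergent introns look the same, because their short intronic reads fail to map. Genomic alignment of long reads can expose those as extra, variant-rich intron coverage, which you have not seen so far.

Check any proposed structure against all the alignments and in another carrier. Without structural evidence, say only that the exons are amplified and that either structure is possible.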